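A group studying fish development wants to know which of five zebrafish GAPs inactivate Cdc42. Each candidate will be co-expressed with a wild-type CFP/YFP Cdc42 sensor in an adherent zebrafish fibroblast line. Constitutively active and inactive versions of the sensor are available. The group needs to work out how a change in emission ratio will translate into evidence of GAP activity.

The usual approach, trypsinizing cells for a cuvette, can itself switch a sensor off. Emission comes from active and inactive molecules, so the YFP/CFP ratio R lies roughly between the mutant values. A GAP can therefore lower it by at most R − R_inactive. Dividing by the full range gives the available room:

f = (R − R_inactive)/(R_active − R_inactive).

If harvesting drives f to zero, even strong GAPs become invisible. This happens with overexpressed TC10 in HEK293T cells; for Cdc42, compare both preparations with matching mutants. Measure GAPs in attached cells with high f, and use a low detached baseline to screen GEFs.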